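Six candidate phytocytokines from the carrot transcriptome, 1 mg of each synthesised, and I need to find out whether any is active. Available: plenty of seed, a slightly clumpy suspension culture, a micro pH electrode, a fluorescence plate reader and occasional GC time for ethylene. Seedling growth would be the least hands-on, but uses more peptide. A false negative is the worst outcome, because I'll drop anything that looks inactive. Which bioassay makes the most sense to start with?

I'd start with medium alkalinisation in the suspension culture. It is sensitive, takes minutes and uses only micrograms of peptide. Slight clumping is fine.

1. Make 1 mM stocks and freeze small aliquots in low-binding tubes.
2. Take cells four to seven days after subculture, in medium without MES. Dispense 2 mL portions with a cut tip and shake for an hour or two until the pH settles.
3. Test 10 nM and 1 µM in triplicate, following pH for an hour. A reproducible rise of 0.2 units is promising.
4. Include solvent and an unrelated peptide, with flg22 or chitin fragments as positive controls. Check candidates in cell-free medium too, since residual TFA can mask a rise.
5. Repeat on another culture batch, taking negatives up to 10 µM.

Don't drop anything on pH alone, because cultured cells may lack the receptor. Use your GC time on the negatives: float leaf pieces overnight, then seal them in vials with 1 to 10 µM peptide and measure ethylene after four hours. Give any remaining negatives a small-volume root growth test at 1 µM, which can catch developmental activity. You can afford it, as 1 mg of a 2.5 kDa peptide makes 400 mL. Run it with and without sucrose, each with its own mock, since the usual 1% can hide flg22 growth inhibition in poppy and might do the same for your peptides.

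Before discarding a candidate, check whether its family needs sulfation, hydroxyproline or disulfides that your synthetic version lacks.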